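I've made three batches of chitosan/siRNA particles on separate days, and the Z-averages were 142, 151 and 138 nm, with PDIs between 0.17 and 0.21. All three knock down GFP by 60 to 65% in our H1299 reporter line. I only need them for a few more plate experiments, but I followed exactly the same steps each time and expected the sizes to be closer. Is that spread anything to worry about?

No, that's good reproducibility. Your batches average 144 nm with a coefficient of variation under 5%, and PDIs around 0.2 are normal for chitosan/siRNA. These particles form as the solutions meet, so tiny differences in pipetting and mixing shift the size even when you follow identical steps. Repeat DLS readings of one sample can differ by several nanometres too.

Most importantly, all three give the same knockdown, so keep the protocol as it is and carry on. Include your usual untreated and scrambled controls, and use one batch for all the conditions you're comparing within an experiment.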